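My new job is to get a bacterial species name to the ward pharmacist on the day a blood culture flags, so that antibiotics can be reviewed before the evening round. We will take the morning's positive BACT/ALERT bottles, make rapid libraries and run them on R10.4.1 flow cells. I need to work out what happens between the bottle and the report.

Most people would begin by stripping out the patient's DNA. But a flagged bottle's DNA is usually about two-thirds microbial already, and ideal depletion would bring me just 60% or so more microbial sequence. A failed extract would lose the whole day, and there is at least one laboratory where MolYsis and QIAamp DNA Microbiome extracts come out impure and yield nothing usable. I will put 1–1.5 mL of untreated broth through the QIAamp BiOstic Bacteremia kit, allow 1.5 hours for that, and drop human reads in software before classifying.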